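When does "no difference" mean that the test was too easy? Briefly inflate an isolated mouse colon, and its sensory nerves fire just as strongly with the messenger substance P blocked. During longer, stronger inflation, blockade reduces firing, probably because enough messenger is now released. A contribution can stay invisible until demand rises.

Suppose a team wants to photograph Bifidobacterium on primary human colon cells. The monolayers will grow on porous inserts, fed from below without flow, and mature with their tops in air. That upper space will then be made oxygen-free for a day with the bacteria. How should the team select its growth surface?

Selecting during growth in air would repeat the brief inflation, since the demanding stage comes afterwards. The surface would seem unimportant, and the team could end up photographing holes. Standard Matrigel-coated polyester with 0.4 µm pores supports handsome aerobic sheets that can disintegrate with anaerobic bacteria, even friendly ones.

No analogy supplies the fix, and larger pores alone prevent a complete sheet. What works, on limited evidence, is 8 µm polyester bearing about 5 µm of collagen I. Anchor the collagen with plasma, aminosilane and glutaraldehyde pretreatment, dry the gel at 40 °C for at least five hours, rinse, and apply Matrigel. Then compare coverage with standard inserts after the full bacterial exposure.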